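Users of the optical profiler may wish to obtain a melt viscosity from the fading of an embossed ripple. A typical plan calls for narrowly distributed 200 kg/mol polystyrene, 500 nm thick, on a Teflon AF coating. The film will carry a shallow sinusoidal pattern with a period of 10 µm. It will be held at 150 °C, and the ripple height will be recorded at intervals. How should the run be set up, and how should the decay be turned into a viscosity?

Most people would fit an exponential and convert its rate with the no-slip formula. However, polystyrene slips on Teflon AF even in slow capillary flow, and one decay rate cannot separate slip from low viscosity. Here theory predicts a viscosity about three times too low. The slip figures below come from levelling steps, so check them on your ripple as follows.

1. **Estimate the slip length b.** Use 1/b = 1/b_ideal + 1/b*, with b_ideal = aN[1 + (N/Ne)²] and b* = aNe/n. N is the molecular weight divided by 104 g/mol. Keep a = 0.3 nm, Ne = 517 and n = 0.45 together, because n depends on that Ne. This gives about 330 nm, close to the plateau reached above about 100 kg/mol. Dewetting values can be about a hundred times larger for very long chains, so leave them out.

2. **Schedule earlier scans.** As a first try, divide the no-slip times by 1 + 3b/h₀, where h₀ is the mean thickness. The factor is about three here, so the usual schedule could miss much of the decay.

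3. **Heat an identical embossed film on uncoated silicon alongside.** This matters most, because it shows how the same melt flows without slip. Measure both thicknesses.

4. **Analyse the silicon film first.** Assuming a shallow ripple with a period much longer than the thickness, the amplitude decays at the rate Γ = (v/3)q⁴(h₀³ + 3bh₀²). Here q is 2π divided by the period, and v is surface tension divided by viscosity. Set b = 0 to find v.

5. **Solve only for b on the coating.** Holding v and thickness fixed removes the ambiguity. The formula assumes b is well below h₀, so treat the result as approximate.

6. **Repeat at a second thickness.** Agreement in b supports using the model for this geometry.

Report the viscosity from silicon, and list the fitted slip length separately as a property of the coated interface.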